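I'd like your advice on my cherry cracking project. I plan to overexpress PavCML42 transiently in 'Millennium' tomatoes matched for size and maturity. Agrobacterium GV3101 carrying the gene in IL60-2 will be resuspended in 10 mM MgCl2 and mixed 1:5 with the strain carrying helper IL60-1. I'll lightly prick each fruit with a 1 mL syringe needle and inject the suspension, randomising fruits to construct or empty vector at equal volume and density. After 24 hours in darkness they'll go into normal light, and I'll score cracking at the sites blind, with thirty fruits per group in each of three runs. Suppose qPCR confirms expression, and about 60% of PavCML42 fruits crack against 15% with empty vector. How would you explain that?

The first alternative to consider is the injection itself. A needle prick creates a flaw in a skin already under tension, and added liquid raises the local pressure, so some fruits could split whatever the construct. However, the empty-vector fruits receive the same wound, volume, buffer and bacterial density, with matching, randomisation and blind scoring. Their 15% cracking already includes that damage. To explain 60%, injection would have to be consistently harsher in the PavCML42 group, enough to crack about 18 fruits per run instead of four or five. Ordinary variation in technique is very unlikely to do that across three runs.

A second possibility is that Agrobacterium or the virus-derived IL60 system alters ripening or weakens the tissue. Both groups receive the bacteria, backbone and helper, so those effects are shared too. The gene could make tissue more vulnerable to wounding or infiltration, but that would still be an effect of its expression on cracking susceptibility.

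The best explanation is therefore that PavCML42 overexpression promotes cracking in these tomatoes, raising the frequency about fourfold, or 45 percentage points. As a calmodulin-like protein, it probably acts through calcium signalling, plausibly changing pectin breakdown, wall loosening or cuticle properties so that the skin fails under less strain. The cracking counts alone do not identify that mechanism, which could be examined by measuring wall-modifying gene expression, soluble and calcium-bound pectin, and skin strength near the sites before they split. The result supports PavCML42 as a candidate positive regulator of cherry cracking, with overexpression or silencing in cherry fruit as the next step to establish its native role.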